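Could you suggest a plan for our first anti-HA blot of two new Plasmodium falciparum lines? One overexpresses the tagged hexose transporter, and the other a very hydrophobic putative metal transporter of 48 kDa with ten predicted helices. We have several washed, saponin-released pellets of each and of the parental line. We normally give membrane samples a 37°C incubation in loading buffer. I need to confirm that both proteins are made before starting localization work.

Put room-temperature samples on this first gel. Although 37°C is considered gentle, it can be enough to hide a very hydrophobic protein. Your hexose transporter and loading control could look excellent while the candidate gives a false negative.

1. Treat a pellet from each line, including the parent, with DNase I so that the lysates will be easy to pipette.
2. Mix with an equal volume of unwarmed 2× Laemmli to reach 2% SDS and 5% β-mercaptoethanol.
3. Divide each sample now. Leave one portion at room temperature and the other at 37°C for around 45 minutes.
4. Run matched amounts next to each other and include a long exposure. The candidate may migrate at about 36–38 kDa.
5. Pick each transporter's temperature by its clearest band absent from the parent.

Aggregation is the presumed cause, and the evidence is slight, so let your own comparison decide. If you have space for just one treatment, use room temperature. Should that show nothing, proceed to immunofluorescence, alternative extraction or transfer, and construct and RNA checks.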